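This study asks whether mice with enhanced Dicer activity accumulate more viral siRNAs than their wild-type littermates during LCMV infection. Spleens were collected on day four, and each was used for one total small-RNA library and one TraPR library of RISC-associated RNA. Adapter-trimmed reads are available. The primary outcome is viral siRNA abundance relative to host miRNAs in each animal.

The outcome will exclude terminal reads bearing a non-templated 5′ G. These probable mRNA fragments appear largely Dicer-independent and persist through TraPR. They peak at 20 nt, but longer forms would enter a count based on size alone.

1. We will align 18–32-nt reads locally to mouse and complete viral sequences, counting multimappers once. Up to three soft-clipped bases will be accepted and included in length.
2. After checking whether the reference already contains the extra G, we will flag reads carrying it at either end of the S and L segments. Reverse-strand records show it as a trailing C.
3. The outcome will be 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads. Other terminal reads will remain, because likely siRNAs cluster there.
4. We will repeat the calculation with flagged reads included, since their contribution is unknown and exclusion may cost some true siRNAs.

Unless both strands peak near 22 nt, we will describe the counts only as candidate siRNA-sized reads.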